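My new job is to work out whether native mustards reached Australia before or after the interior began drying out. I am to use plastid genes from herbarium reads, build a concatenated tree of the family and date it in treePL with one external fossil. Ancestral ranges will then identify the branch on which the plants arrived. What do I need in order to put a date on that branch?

Ordinarily I would run one pipeline and quote its bootstrap interval, but that leaves out how much the pipeline itself sets the age. In a plant family dated this way, reprocessing the same reads can make the plastid crown roughly two-thirds older while barely touching the backbone. If my arrival node moved comparably, it could land in a different climate.

The reason for that plastid shift isn't settled, so I'll test candidates separately. I'll align a modest gene set with and without codon awareness, including taxa that define the crown, fossil and arrival nodes. Both versions get branch lengths on one topology and identical dating settings. If they differ by more than my interval, I'll inspect them and try the full data both ways. Whatever happens, I'll re-date one tree across plausible smoothing values and fossil bounds.

If recovery is patchy, I'll also require 15%, 50% and 80% of genes per sample, to learn whether plastid ages respond.

I'll report every arrival window and choose "before" or "after" only if they all agree.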